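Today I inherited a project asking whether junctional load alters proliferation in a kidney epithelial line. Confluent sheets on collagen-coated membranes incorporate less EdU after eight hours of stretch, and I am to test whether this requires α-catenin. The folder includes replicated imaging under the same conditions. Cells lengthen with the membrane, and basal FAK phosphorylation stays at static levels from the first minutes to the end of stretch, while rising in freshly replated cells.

I would need a FAK inhibitor if stretch activated that kinase, since its growth signal can hide inhibition from junctions. Here the strain reaches the cells and the stain can detect activation, yet FAK stays flat. The ordinary design will do.

I will run control and α-catenin knockdowns, divide each stretched EdU fraction by its static match, and compare log ratios across at least four experiments. Junction dependence predicts that depletion moves the ratio toward one. Reports on junctional load are mixed, so I will check that the decrease repeats in my controls.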